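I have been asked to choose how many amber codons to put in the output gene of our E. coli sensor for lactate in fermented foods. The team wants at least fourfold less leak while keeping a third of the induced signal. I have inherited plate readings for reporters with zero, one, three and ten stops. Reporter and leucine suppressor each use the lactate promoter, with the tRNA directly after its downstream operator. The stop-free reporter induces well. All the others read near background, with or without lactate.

I cannot choose a stop count from these readings. The low leak looks attractive, but even the single-stop reporter never turns on, so I may have no functional suppressor. The map suggests why: the operator is transcribed onto the front of the tRNA. My instinct is to trust RNase P to remove it, yet such an extension can eliminate activity.

I will therefore rebuild first. The operators stay put to preserve repression. After the transcribed one goes a hammerhead ribozyme, with its 5′ arm complementary to the first several tRNA bases. I need the cut immediately before the mature tRNA begins, so I will allow no spacer or restriction scar. A processable trailer and terminator finish the cassette. Borrowing a native leader is tempting, but it is untested, and why host processing falls short is unresolved.

Even the ribozyme fix rests on one promoter and tRNA, so I will compare old and new cassettes with and without lactate. A constitutive suppressor will tell me whether the reporters work, and a dead ribozyme will tell me whether recovery needs cutting.

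Then I can repeat the series. I will keep both genes under the same regulator, since controlling only the tRNA can make a feeble switch. Using fluorescence per optical density, I need two ratios:

Leak reduction = uninduced stop-free signal / uninduced variant signal.

Retention = induced variant signal / induced stop-free signal.

With release factor 1 present, I would start at one to three ambers, expecting severalfold less leak and about half the signal. Ten would probably cost nine-tenths of the output. One opal with a matching suppressor could be much tighter, though borderline for brightness. Without release factor 1, even ten or more ambers might miss our leak target.

I will recommend the fewest stops giving fourfold leak reduction, provided retention reaches a third. If uninduced readings match reporter-free cells, ranking them will take a more sensitive assay.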